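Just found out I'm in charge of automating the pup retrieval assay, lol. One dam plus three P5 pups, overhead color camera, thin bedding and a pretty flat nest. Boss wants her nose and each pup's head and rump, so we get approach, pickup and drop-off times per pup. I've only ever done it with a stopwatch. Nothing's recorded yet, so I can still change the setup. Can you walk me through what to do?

I'd mark the pups and track everyone in one single-animal DeepLabCut project, since multi-animal mode drops points during contact. Verify events by eye, since carried or piled pups disappear but still get coordinates.

1. Film at 1080p, 60 fps, with diffuse light and dark, contrasting bedding. Keep the nest flat.
2. Place pups far apart, with three distinct nontoxic color marks, rotating the same colors between positions. Keep them warm beforehand.
3. Define the dam's nose, ears and tail base, plus each pup's points by color (red_head, red_rump). Label about 300 pilot frames, including carries, adding more until accuracy levels off.
4. Start with approach as nose within 2 cm, pickup as the pup moving with her, and drop-off as separation, noting whether it's in the nest. If a pup vanishes, discard its points and use her departure and nest entry.
5. Tune against ten hand-scored videos, then test on fresh ones. If pups are often hidden, separate SLEAP models for dam and pups may work better.

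An angled side mirror helps settle pickups hidden under her head.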